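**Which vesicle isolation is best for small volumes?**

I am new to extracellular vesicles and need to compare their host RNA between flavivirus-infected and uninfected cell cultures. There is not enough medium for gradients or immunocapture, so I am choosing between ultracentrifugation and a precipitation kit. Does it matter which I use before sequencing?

Either one pellets virus along with your vesicles, costing you reads and possibly adding host RNA that was never vesicle cargo. The kit is fine, provided you pretreat. At 56°C, flavivirus particles become open to RNase, while vesicles that survive keep it out.

Give infected and uninfected media the same workflow. After a clarifying spin (one hour, 5,000 × g, 4°C), add 1 U/mL RNase A and no detergent. Follow with one hour at 56°C and another spin (15 minutes, 3,000 × g, 4°C). Use that supernatant for precipitation, remove every drop from the pellet, and go directly into denaturing lysis buffer.

Do not take an absence of plaques as proof of success, because heated virus can be noninfectious and still leave RNA. Validation so far is narrow, so run viral RT-PCR as well on untreated, heat-only and fully treated test pellets before relaxing containment. Check that intact vesicles and host RNA remain, too.

This will not tell you whether untreated vesicles carry viral RNA, and you should not assume it transfers to heat-stable or non-enveloped viruses.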